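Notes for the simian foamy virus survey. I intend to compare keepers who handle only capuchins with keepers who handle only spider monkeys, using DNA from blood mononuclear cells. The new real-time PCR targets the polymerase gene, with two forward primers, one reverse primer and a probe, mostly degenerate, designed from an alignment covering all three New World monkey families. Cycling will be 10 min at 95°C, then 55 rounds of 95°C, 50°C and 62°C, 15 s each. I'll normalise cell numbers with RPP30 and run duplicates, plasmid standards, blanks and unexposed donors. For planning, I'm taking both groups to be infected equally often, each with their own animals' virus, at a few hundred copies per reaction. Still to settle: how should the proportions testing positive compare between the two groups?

Capuchins and spider monkeys belong to different families and carry divergent foamy viruses, so I first wonder whether the oligonucleotides favour one. Both families are in the design alignment, though, and polymerase is relatively conserved. Degenerate bases and annealing at 50°C should tolerate most remaining differences. To turn a few hundred copies negative, I would need roughly a hundredfold loss of sensitivity or outright probe failure. A delay of several cycles would distort the load estimate but still score positive within 55 rounds. An unusual strain could escape, but I see no reason to expect that across one group.

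Degeneracy also dilutes each matching primer, and permissive cycling encourages primer dimers. These matter mostly near the detection limit, and dimers should not light up the probe. The initial heating activates the polymerase with little harm to a short DNA target, while any extraction carryover should affect both groups alike, with gross inhibition showing in RPP30.

On these planning assumptions, I expect about equal proportions to test positive, with nearly all infected keepers detected in both groups. I would be more cautious comparing copy numbers, since modest mismatches can bias those without changing who is positive.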